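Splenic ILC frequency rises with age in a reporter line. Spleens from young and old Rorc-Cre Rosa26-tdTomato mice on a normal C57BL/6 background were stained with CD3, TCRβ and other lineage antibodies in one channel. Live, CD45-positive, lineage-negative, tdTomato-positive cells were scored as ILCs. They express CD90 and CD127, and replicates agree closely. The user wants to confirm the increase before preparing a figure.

**Likely cause.** The gate may be counting αβ T cells, which also carry the reporter and can downregulate CD3 and TCRβ together. They so outnumber ILCs that slight leakage can supply roughly 40–80% of the gate. Neither CD90, CD127 nor close replicates establish purity.

**Remedy.** Exclude CD5-positive cells before comparing ages, since CD5 stays high on activated T cells with little surface receptor.

1. Stain fresh samples, giving CD5 its own channel so that dim cells are easier to resolve.
2. Display CD5 within the live, single, CD45-positive, lineage-negative, CD3-negative, TCRβ-negative, tdTomato-positive gate.
3. Set the boundary with a fluorescence-minus-one control and the sample's own T cells, and keep the negative cells.
4. Measure the positive fraction, f, in every spleen, and calculate corrected frequency = apparent frequency × (1 − f).

The expected range rests on limited evidence, so use only your own fractions and show the CD5 plot. If restaining is impossible, describe the population by its markers and state that it may contain many T cells.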